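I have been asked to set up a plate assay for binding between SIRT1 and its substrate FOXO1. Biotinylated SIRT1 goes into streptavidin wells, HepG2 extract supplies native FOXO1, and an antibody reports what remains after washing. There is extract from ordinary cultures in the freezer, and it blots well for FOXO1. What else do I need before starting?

I need fresh cultures. That blot counts FOXO1 whether or not it is acetylated, and cellular sirtuins may already have turned it into product that my wells will hold poorly. Adding inhibitor to thawed extract cannot reverse that.

I will start with 10 mM nicotinamide on living cells for 24 hours, with vehicle dishes alongside, and check viability. Then I will assay both extracts without added NAD⁺, subtract the signal from wells lacking bait, and divide by each extract's FOXO1 input. Evidence for pretreatment is slim, so that comparison will decide whether I keep it.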